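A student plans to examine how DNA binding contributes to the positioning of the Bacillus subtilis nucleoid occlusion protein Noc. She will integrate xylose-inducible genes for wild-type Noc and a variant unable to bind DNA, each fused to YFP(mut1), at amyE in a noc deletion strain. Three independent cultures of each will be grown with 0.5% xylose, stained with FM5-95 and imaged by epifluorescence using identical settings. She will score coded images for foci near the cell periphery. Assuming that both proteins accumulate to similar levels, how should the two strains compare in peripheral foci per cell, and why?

The comparison depends on how Noc reaches the membrane. Its N-terminal amphipathic helix binds only weakly, so a lone dimer does not stay there long. Loading at Noc-binding sequences and spreading onto neighbouring DNA gathers many helices together, and their combined grip holds that piece of chromosome at the membrane. DNA binding therefore supplies both the clustering that makes a focus visible and the avidity that keeps it peripheral.

I did wonder about YFP(mut1), since GFP derivatives without a monomerising substitution can associate when crowded. Their dissociation constant is roughly 0.1 mM, however, whereas a few thousand dispersed Noc molecules would amount to only a few micromolar. The tag might somewhat stabilise clusters already assembled on DNA, but to erase the difference it would have to build them without DNA. That is unlikely even with severalfold overexpression from xylose, and the variant carries the same tag.

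FM5-95 could also contribute false peripheral spots if bright membrane patches leaked into the YFP channel. Its emission is far enough into the red that a normal YFP bandpass filter should leave little signal, and this would be similar in both strains. Mounting deserves a thought as well, because Noc's membrane binding depends on membrane potential, which falls when cells run short of oxygen under a coverslip. A long wait could cost the wild type its peripheral foci, but freshly mounted cells imaged within a few minutes should retain them.

She should therefore see clearly more peripheral foci per cell with wild-type Noc, typically several over the nucleoid region, and few or none with the variant. The variant should look mostly diffuse in the cytoplasm, without a strong membrane outline, because it cannot use DNA to gather its weak membrane anchors into a stable complex. Her design should show this as it stands.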